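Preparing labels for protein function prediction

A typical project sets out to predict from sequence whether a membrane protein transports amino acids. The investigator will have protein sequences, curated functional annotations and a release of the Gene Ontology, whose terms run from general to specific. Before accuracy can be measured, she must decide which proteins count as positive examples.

Curated evidence supports annotations without validating the links between terms. In release 2025-03-16, a faulty is_a link makes the Arabidopsis channel AtGLR3.3 an amino acid transporter, although it conducts inorganic ions when glutamate opens it. The mistake costs little accuracy, but the label is false. Its extent across other organisms, branches and later releases remains unsettled.

Wherever your release contains this link, take GO:0015171 with its descendants and exclude the entire GO:0004970 branch. Only then match direct annotations, since propagated ones may carry the error. Finish by inspecting members by family and domain.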